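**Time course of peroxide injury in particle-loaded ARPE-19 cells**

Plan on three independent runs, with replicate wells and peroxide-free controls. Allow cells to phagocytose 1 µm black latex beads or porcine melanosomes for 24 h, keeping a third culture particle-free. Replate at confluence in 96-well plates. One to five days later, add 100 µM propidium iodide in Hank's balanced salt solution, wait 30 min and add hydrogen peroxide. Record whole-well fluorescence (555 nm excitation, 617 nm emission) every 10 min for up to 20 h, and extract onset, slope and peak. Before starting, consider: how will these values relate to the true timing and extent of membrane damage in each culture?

The first thing to size up is shading, since both black beads and melanosomes absorb at your wavelengths. A 1 µm bead covers about 0.8 µm², so a rough load of 20 to 50 covers 15 to 40 µm² of a cell footprint of several hundred square micrometres or more. That is a few percent to perhaps a tenth. The particles also lie in the cytoplasm, mostly beside the nucleus in these flat cells, while the strongest signal is nuclear. A large loss would need hundreds per cell. Even then, steady attenuation would scale slope and peak while leaving the normalised time course intact.

Melanin also binds aromatic cations, so it could take up propidium once membranes fail. However, 100 µL of your solution holds 10 nmol of dye, whereas the DNA and melanin in a well should each bind roughly a nanomole or less. The dye should remain in ample excess, so nuclei will still stain promptly.

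Finally, 20 h in a salt solution with this much propidium can itself stress cells, particularly if the medium evaporates or its bicarbonate is mismatched to the reader's atmosphere. This would matter if spontaneous leakage approached the peroxide response. Confluent ARPE-19 cells are fairly hardy, and your peroxide-free wells for each culture will show any late drift directly.

I would expect the curves to be a fair guide to membrane damage in all three cultures. Onset will follow the first appreciable loss of membrane integrity with a short staining lag, slope will reflect how quickly cells become permeable, and the plateau will reflect how many have done so. Subtract each culture's background and normalise to matched detergent-permeabilised wells, which corrects for cell number and modest shading. A substantial delay or reduction in a particle-loaded culture should then be read as a real difference in injury.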